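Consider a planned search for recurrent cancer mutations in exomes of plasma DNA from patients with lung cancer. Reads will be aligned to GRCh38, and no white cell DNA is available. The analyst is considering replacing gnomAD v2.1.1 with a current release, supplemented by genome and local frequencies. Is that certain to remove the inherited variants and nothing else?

No. Rare inherited variants will remain, and extra removals are not necessarily germline. The change is still the sensible default. Without it, tumor-only GRCh38 exomes can retain very common alleles that mimic recurrent mutations. That is a risk for plasma too, which annotating the same calls with both releases can check.

Use v4.0 or later on normalized calls, and treat absence as unknown. Filter above 5% in any ancestry-matched exome, genome or local source, sparing known somatic hotspots. Keep removals tagged for review, and report survivors only as candidates.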